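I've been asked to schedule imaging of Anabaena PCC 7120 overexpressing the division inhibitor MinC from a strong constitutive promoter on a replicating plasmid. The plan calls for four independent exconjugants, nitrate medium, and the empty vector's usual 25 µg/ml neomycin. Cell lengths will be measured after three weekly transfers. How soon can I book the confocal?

Clone-to-clone variation is the obvious worry, but four independent lines should cover it. What bothers me is that the calendar assumes a strain with a hazardous insert can take the same selection as one without. Pressing harder for resistance probably enriches high-copy cells, which also get the most of the hazardous protein.

For me that would mean excess MinC, and lines collapsing just before the session. Fremyella overexpressing BolA lasts at only about a tenth of its empty-vector dose, and first growth can exaggerate the usable dose about fourfold. For Anabaena this is only a suspicion, so I need time to test it.

I'll include low-dose plates for the exconjugants, then set up twofold neomycin steps from 25 down to about 0.8 µg/ml, with plasmid-free cells at each. I'll allow four weekly transfers, checking spun samples for blue pigment in the supernatant every time. The working dose must give repeated growth, no lysis and a retained plasmid. I'll book once an immunoblot confirms extra MinC against the control at that dose.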